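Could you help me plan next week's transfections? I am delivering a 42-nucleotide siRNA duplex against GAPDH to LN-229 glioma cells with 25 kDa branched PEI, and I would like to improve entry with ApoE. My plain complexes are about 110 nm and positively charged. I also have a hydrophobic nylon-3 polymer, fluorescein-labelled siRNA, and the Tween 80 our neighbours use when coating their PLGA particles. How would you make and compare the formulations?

Add ApoE straight to the polyplexes and leave out the Tween 80 (polysorbate 80). It anchors ApoE on solid particles, but can eliminate polyplex uptake despite normal sizing, normal charge and stronger protein binding. Using less is no assured cure.

For each well, PEI mass is 50 pmol × 42 nucleotides × N/P 7 × 43 g/mol, or 0.63 µg. For the nylon-3, substitute its own N/P and mass per protonatable unit. Pipette polymer into siRNA in 10 mM HEPES, pH 7.2. After 30 minutes, add ApoE to 12.5 µg/mL and leave it for an hour at room temperature. Titrate that dose later.

Treat serum-free cultures in 24-well plates for 24 hours, quench with trypan blue, and run flow cytometry against free siRNA and volume-matched uncoated complexes. Pick the winner by uptake and GAPDH knockdown.

I would expect a slight benefit with PEI and a substantial one with the nylon-3, which should hold ApoE better. Little evidence exists across cell lines, so let your LN-229 controls settle it.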